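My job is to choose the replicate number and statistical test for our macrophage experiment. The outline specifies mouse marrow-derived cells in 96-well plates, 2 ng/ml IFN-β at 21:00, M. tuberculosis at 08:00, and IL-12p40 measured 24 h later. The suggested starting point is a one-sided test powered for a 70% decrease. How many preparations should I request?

Before calculating, I notice that treatment leads challenge by eleven hours. An expected effect belongs to a particular schedule, and even its sign can change if cells get the signal early, maybe through priming. That 70% describes IFN-β added at infection. Borrowing it would point my test the wrong way, and I'd record a real increase as no effect.

With an 8–12 h lead, these cells make more IL-12p40 and TNF-α, even with IL-10 elevated. Suppression belongs to addition near infection, and receptor knockouts can't stand in for either schedule. I'll request a pilot with 11 h and 0 h arms, washed alike and infected and harvested together. The 0 h arm should confirm suppression. Then I'll size a two-sided test using the overnight arm's own treated-to-untreated ratio and its spread across independent preparations.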